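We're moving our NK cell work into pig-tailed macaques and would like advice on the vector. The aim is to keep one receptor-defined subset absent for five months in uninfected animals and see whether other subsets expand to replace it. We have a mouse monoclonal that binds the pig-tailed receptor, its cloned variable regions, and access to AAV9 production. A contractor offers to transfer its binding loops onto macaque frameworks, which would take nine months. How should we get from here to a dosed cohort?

The customary route is to graft the frameworks first, but that pays for a problem you may not have and does not ensure a cure. Even macaque-derived antibodies can elicit anti-drug antibodies (ADA). Conversely, unchanged mouse variable domains can give months of depletion in SIV-infected rhesus macaques without immunosuppression. Whether that carries over to your clone in healthy pig-tailed animals is unknown, so find out on a small scale.

1. Attach your existing variable regions to macaque constant regions, with M428L/N434S in the IgG1 heavy chain and a C-terminal C9 tag for ELISA and cell staining.
2. Build a cassette with the CMV enhancer/chicken β-actin promoter, a furin site and P2A linking the chains, and three tandem miR-142 target sites in the 3′ untranslated region.
3. Express native and codon-optimized chains in combination, and take the most productive pairing into AAV9.
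4. Find two or three uninfected pig-tailed macaques that lack AAV9 antibodies and carry only receptor allotypes your clone binds.
5. Deliver 3 × 10^12 genome copies/kg in PBS, divided among two deltoid, two quadriceps and two biceps sites at 0.5 mL each. Give no immunosuppressants.
6. Measure serum antibody, ADA, subset counts and tag-positive cells from baseline through week 13.

Read the antibody and ADA curves together. An early ADA signal need not be a reason to stop, and antibody can drop from its peak to a useful plateau. If it instead collapses while ADA rises, try another clone or the contractor's graft, with immunosuppression as a further option. If you detect neither antibody nor ADA, investigate the vector. If cells remain present and carry the tag, try a different antibody.

Leave the contract unsigned for now, and dose the cohort with the chimera if the pilot shows stable antibody and sustained loss of the subset.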